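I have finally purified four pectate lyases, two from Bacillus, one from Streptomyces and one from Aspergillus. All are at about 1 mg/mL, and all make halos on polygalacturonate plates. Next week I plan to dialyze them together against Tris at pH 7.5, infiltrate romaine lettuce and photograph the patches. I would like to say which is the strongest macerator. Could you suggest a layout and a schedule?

Whether a pectate lyase macerates a leaf can depend on the pH of the liquid that carries it in. The difference can be as large as collapse in hours versus almost nothing in days. Your Tris comparison would partly measure tolerance of pH 7.5, so postpone dialysis until you know what each protein prefers.

**Start with activity curves.** Make 50 mM acetate, MES, Tris and glycine series covering roughly pH 3.8 to 10, with shared points to catch buffer effects. Include 0.2% polygalacturonate and 0.1 mM calcium chloride. Start 190 µL portions with 10 µL of desalted enzyme, and read at 235 nm in a UV-transparent plate against enzyme-free wells. Product formation in µmol/mL/min is the slope per minute divided by both 4.6 and the path length in centimeters.

**Then use four dialysis beakers.** Set each to its enzyme's optimum, backing off only as far as stability requires. Keep phosphate out because it precipitates calcium. Afterward, spin, remeasure protein and activity, and dilute to 0.3 mg/mL with matched calcium. If the curves nearly coincide, one buffer near their peak will do.

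**Give every patch its own controls.** Put the enzyme on one side of the midrib and its final dialysate on the other. Add inactivated protein, ideally a dead variant, to establish that damage needs catalysis. Should dialysate hurt the lettuce, lower its strength or bring it toward neutrality. Include your original Tris condition as well, because the direct evidence comes from very few enzymes and yours may behave differently.

**Look after five hours, then every day for up to seven.** Grade softness and dry necrosis separately against the paired controls. Dilute further if scores reach the ceiling, and check apparent failures for remaining activity.

State the pH beside each rank. For any eventual process with a set pH, compare them again under that condition on its actual material.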